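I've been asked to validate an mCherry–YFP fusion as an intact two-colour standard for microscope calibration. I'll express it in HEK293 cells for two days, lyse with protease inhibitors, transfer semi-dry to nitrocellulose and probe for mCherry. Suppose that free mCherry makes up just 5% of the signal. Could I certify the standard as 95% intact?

I'd be judging an impurity by its brightness beside a different molecule. If a method responds weakly to the impurity, a mixed sample passes as nearly pure. Here the impurity is released mCherry, and undercounting it would leave us calibrating on separated fluorophores that we believed were joined.

Anti-mCherry blots can indeed understate cleavage, by five to nine times relative to a blot for the partner. The evidence is slim and the suggested cause, poor transfer, is untested, but my 5% could conceal something approaching half.

I'll therefore probe the same lysate with anti-GFP and work out its cleaved fraction separately. Agreement wouldn't be enough, because two fragments of similar size could be lost alike. I'll also scale the cells' FRET between uncleavable and fully separated controls. Until then, the certificate can say only that free mCherry is 5% of the blot signal, and that cleavage may be much higher.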